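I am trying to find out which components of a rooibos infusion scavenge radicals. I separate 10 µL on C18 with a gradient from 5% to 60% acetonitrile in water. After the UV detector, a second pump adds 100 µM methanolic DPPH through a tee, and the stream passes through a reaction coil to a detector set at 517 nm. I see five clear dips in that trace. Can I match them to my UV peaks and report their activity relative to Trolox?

Yes, you can. Dilute DPPH becomes a problem when it is injected onto a reversed-phase column under a water-rich gradient, because the separation itself consumes radical. Your DPPH joins the flow after the column, so that loss does not arise. Keep the reagent at 100 µM and proceed as usual.

1. Run a solvent blank through the full gradient to record baseline drift and identify any dips unrelated to the rooibos.
2. Inject Trolox and measure the delay between its UV peak and its dip at 517 nm.
3. Shift the sample's 517 nm trace by that delay, and match each dip to a UV peak. Confirm identities with standards, watching for compounds that elute together.
4. Inject a Trolox dilution series and plot dip area against amount injected.
5. Convert each sample dip to Trolox equivalents, diluting the infusion if a response exceeds the calibrated range.

Report replicate injections along with the flow rates and coil residence time, since slowly reacting compounds give smaller dips when contact with the reagent is brief.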